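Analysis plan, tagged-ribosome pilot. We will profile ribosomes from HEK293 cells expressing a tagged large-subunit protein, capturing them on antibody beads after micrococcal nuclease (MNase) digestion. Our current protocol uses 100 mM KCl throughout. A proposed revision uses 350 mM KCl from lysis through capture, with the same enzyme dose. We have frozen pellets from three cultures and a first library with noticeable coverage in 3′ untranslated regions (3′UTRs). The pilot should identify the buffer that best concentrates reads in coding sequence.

The usual choice would be the saltier buffer, on the assumption that it washes off non-translating complexes. However, this salt is present during digestion. Footprints in 3′UTRs tolerate salt but are digested more readily than coding footprints, so 350 mM KCl is likely to raise their share, possibly to a fifth of mRNA footprints under mild digestion. Salt may slow MNase, although that is unproven. Bead capture is unlikely to help, because the fragments can purify with ribosomes.

1. We will treat salt and nuclease as one decision. Each lysate will be split and adjusted to 100 or 350 mM KCl, with 5 mM magnesium, 5 mM calcium and identical detergent.
2. At each salt, we will titrate from about 100 units for 40–60 minutes at room temperature to sixfold more enzyme for 2.5 hours. Equal units need not give equal digestion.
3. We will judge digestion by sucrose gradients, footprint lengths and the share of reads from 18S rRNA.
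4. We will divide 3′UTR reads by all mRNA reads and compare buffers at matched digestion. If the salt difference disappears, enzyme activity is its likely cause.
5. For genes with at least 100 reads, we will compare that share with 3′UTR length divided by transcript length before suggesting regulation.
6. We will look for short fragments whose density declines gradually past downstream stop codons, which argues against readthrough. We will also search peaks for binding-protein motifs and add foreign RNA before digestion to detect binding after lysis. Capture alone does not demonstrate translation.
7. We will adopt the condition with the lowest share that leaves ribosomes intact, which we expect to be 100 mM KCl with heavier digestion.

The evidence comes mainly from one laboratory using sucrose cushions, and results elsewhere are mixed. Our titration must therefore confirm the effect on beads before we change the protocol.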